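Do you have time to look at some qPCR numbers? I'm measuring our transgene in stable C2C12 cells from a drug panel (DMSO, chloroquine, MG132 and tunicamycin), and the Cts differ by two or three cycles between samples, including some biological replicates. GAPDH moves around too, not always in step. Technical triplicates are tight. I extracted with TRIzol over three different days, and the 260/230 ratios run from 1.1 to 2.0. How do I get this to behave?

I'd suspect uneven RNA quality and input first. Tight triplicates clear the qPCR pipetting, while a 260/230 near 1.1 suggests guanidine or phenol carryover, which can distort quantification and inhibit reverse transcription.

Plot Ct against extraction day and purity, then run fivefold cDNA dilutions from a clean and a dirty sample. Steps well below 2.3 cycles indicate PCR inhibition. Normal steps don't clear the RT, so also compare one dirty RNA before and after cleanup.

1. Clean all the RNA on columns, or reprecipitate and wash twice with 75% ethanol. Check integrity, quantify by fluorescence and reverse transcribe 500 ng of each in one batch.
2. Treat with DNase and include no-RT controls. An intronless transgene amplifies from genomic DNA, which could explain why it moves independently of GAPDH. Aim for no-RT signals at least five cycles later.
3. Replace GAPDH alone with the geometric mean of two or three references that prove stable under your drugs, trying Tbp, Rplp0 and Ppia.
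4. Harvest at matched, subconfluent density, since crowded C2C12 cells start differentiating.

If the scatter persists, repeat with every treatment represented in each extraction batch. Once replicates agree, remaining drug differences may well be real, particularly with MG132, which can raise CMV-driven mRNA in some cells and lower it in others. If it falls after a long, high dose, check viability and compare a shorter, milder treatment.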